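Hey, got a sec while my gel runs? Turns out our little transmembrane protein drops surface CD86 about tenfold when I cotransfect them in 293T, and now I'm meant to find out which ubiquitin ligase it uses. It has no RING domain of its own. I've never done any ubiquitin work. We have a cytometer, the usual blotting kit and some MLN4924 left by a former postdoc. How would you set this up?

Start with the MLN4924 and read out by flow. Your protein probably recruits a host ligase, and this drug tells you whether it belongs to the cullin family.

In 12-well plates, transfect about 200 ng CD86, 100 ng GFP and 25 to 400 ng of your protein's plasmid, balancing with empty vector. Pick the lowest dose that gives clear downregulation, since excess makes rescue harder. Around 24 hours after transfection, treat cells with and without your protein as follows, including DMSO controls:

- Give 1 µM MLN4924 for 8 to 16 hours. Check that old stock by blotting for loss of the upper, neddylated Cullin1 band or accumulation of p27.
- Give 100 nM bafilomycin A1 for the same time to test lysosomal degradation.
- Give 10 µM MG132 for 4 to 6 hours to test the proteasome, remembering that it also depletes free ubiquitin.

Compare median CD86 in live, GFP-positive cells, normalised to empty vector with the same drug. Blot total CD86 too, because rescued protein may stay inside the cell. Heat samples gently, as membrane proteins can aggregate when boiled.

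If MLN4924 rescues, cotransfect dominant-negative Cullins 1, 2, 3, 4A, 4B and 5 to find the scaffold. If it doesn't, think of membrane ligases such as the MARCH family, or the NEDD4 family, particularly if your protein has a cytoplasmic PY motif.

Either way, the most direct route to a name is to immunoprecipitate your tagged protein in 1% digitonin and send it for mass spectrometry, with an unrelated membrane protein as the control. Check first that the tagged version still works. Confirm hits by knockdown or knockout and add-back, removing close paralogues together. A flow-sorted CRISPR screen is the fallback.

Meanwhile, order CD86 with its cytoplasmic lysines changed to arginine. Resistance would support direct ubiquitination. If it still drops and total CD86 is unchanged, look at retention or rerouting before investing in a ligase hunt.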